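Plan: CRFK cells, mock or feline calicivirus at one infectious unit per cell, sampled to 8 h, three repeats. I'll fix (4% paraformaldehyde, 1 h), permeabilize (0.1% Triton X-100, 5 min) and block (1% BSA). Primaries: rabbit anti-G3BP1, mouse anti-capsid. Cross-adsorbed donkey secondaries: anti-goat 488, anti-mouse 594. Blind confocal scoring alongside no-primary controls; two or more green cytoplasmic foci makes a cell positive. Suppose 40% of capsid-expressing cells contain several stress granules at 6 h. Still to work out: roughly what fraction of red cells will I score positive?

Indirect immunofluorescence shows a target only if the secondary recognizes the primary's host species. Anti-mouse 594 will bind the mouse anti-capsid, so infected cells will be red. The G3BP1 primary is rabbit, but the 488 secondary is anti-goat, and cross-adsorption leaves little chance of useful binding to rabbit IgG. Nothing will label G3BP1 green.

I would therefore score roughly 0% of red cells positive, even if 40% contain granules. The no-primary controls would look equally dark in green and would not identify the mistake.

Could CRFK cells or this preparation be unable to show granules anyway? That is unlikely to matter, since the granules are present by assumption, and paraformaldehyde followed by Triton normally preserves them and admits antibodies. The mismatched secondary is enough to explain a blank.

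I'll switch to donkey anti-rabbit 488 and include an arsenite-treated well to confirm that the primary detects feline G3BP1. With working staining, about 40% of red cells should score positive at 6 h.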